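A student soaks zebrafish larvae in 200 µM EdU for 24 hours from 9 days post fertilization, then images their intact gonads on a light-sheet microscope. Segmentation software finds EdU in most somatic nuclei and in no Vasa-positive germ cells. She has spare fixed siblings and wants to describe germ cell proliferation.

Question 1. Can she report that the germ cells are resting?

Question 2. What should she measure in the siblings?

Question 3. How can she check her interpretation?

Answer 1. No. At this age, EdU immersion can leave multiplying germ cells unlabeled, whatever the microscope. Labeled soma validates only the somatic measurement.

Answer 2. She should stain for Vasa and phospho-histone H3 (pHH3), which requires no uptake. With tyramide amplification and scoring of nucleus-wide pHH3, including prophase, positives are plentiful. Each gonad's relative index is 100 × positive germ cells / all germ cells.

Answer 3. Laboratories report mixed results with EdU, so she should count germ cells at two-day intervals. Rising numbers without labeling mean the assay failed.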